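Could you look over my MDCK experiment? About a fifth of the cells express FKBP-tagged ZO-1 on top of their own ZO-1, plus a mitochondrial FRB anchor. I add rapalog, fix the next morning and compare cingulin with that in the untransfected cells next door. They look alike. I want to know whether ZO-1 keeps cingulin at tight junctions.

Fix as soon as tagged ZO-1 leaves the junctions, then hourly. Suddenly trapping a scaffold can break its complexes despite untagged protein, yet partners may return within an hour, so overnight samples and even knockouts can look normal.

Adjacent cells may be disturbed too. Measure cytoplasmic cingulin row by row away from expressing cells, and take your reference where it levels off. Stain total ZO-1 to see whether the endogenous pool moved, and include rapalog-treated, anchor-only cultures.

This behavior is known from fly Dishevelled, so test it for ZO-1 across several expression levels.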